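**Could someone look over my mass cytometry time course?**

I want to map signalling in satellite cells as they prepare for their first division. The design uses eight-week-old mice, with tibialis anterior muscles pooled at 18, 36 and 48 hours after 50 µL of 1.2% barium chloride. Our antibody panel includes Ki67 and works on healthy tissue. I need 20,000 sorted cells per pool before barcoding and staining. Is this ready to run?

**Best answer:** The change that matters most is lowering the volume to 10 µL. At 50 µL, most satellite cells are dead by your first collection and the remainder divide late, so your map would partly reflect the severity of the injection. No instrument can correct that. The larger dose looks harmless in regeneration work because proliferation evens out by around day four. Cardiotoxin has the same dependence on volume, and severe freezing removes nearly all the cells, so swapping injuries will not rescue the design.

1. Under anaesthesia with analgesia, give every injured muscle 10 µL of 1.2% barium chloride from a microsyringe with a 30-gauge needle. Follow the long axis, dispense over about ten seconds while withdrawing, and pause before leaving the muscle.
2. Run a pilot at 18 and 48 hours with uninjured mice alongside. Calculate the fraction remaining as cells per injured muscle ÷ cells per uninjured muscle.
3. Stain sections for Pax7 to distinguish real loss from poor extraction. Roughly a third to a half should remain at 18 hours. Review your delivery if you see far fewer.
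4. Inspect several levels for undamaged patches, whose resting cells would dilute your signal. Correct needle placement before adding volume.
5. Divide the cells needed by a cautious pilot yield. At a provisional 1,800 per muscle, 20,000 cells require twelve muscles per 18-hour pool.
6. Look for Ki67 in about a fifth of the cells during these two days, rising to about half if you extend to day four. It marks cycling and does not prove completed division.
7. Publish absolute numbers with your percentages, since you are profiling only survivors.

These expectations rest on limited work in young adult mice. The ideal volume and the delay in hours are unknown, and the injection technique is simply conventional, so let your pilot settle the final numbers.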